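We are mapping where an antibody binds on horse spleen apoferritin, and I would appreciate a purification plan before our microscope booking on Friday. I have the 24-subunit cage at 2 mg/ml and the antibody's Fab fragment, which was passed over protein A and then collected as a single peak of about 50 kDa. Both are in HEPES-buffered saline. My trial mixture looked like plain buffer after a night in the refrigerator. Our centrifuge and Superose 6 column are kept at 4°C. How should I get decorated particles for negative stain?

A gel filtration trace reports only on material that was still dissolved when the sample was loaded. This matters for certain mixtures of a highly multivalent particle and a bivalent partner. BAFF 60-mer with excess atacicept precipitates on ice so thoroughly that the trace may show only free receptor. In that case the cold pellet is saved, dissolved at room temperature and fractionated without further chilling.

Your binder is a purified Fab with a single binding site, so it cannot bridge cages. Your refrigerated trial also stayed clear. You can use the standard cold workflow and load the supernatant.

1. Allow about 1.5 Fab molecules per apoferritin subunit. Fab mass equals apoferritin mass × 1.5 × (Fab molecular weight / subunit molecular weight). Taking these as 50 and 20 kDa, you need about 0.75 mg of Fab for 0.2 mg of apoferritin.
2. Combine the proteins and give them an hour on ice. Reserve some apoferritin as a control.
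3. Spin at full speed in the microcentrifuge for ten minutes at 4°C, then transfer the supernatant to a fresh tube.
4. Load it onto the cold Superose 6 column, equilibrated in the same saline. Collect the cage peak, which will come well before the surplus Fab.
5. Confirm by SDS-PAGE that it contains both components. Include a nonreducing lane, because reduced Fab chains run fairly close to ferritin subunits.
6. Dilute to roughly 20 µg/ml immediately before applying the sample to glow-discharged grids, and stain with 2% uranyl formate.
7. Compare the images with the reserved apoferritin. Bound Fabs should appear as projections from the otherwise smooth shell.

Neighbouring Fabs may obstruct one another, so do not assume that all 24 sites will be filled. If decoration is very sparse, check whether Fab is dissociating during chromatography or dilution by also staining a freshly diluted, unfractionated mixture.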